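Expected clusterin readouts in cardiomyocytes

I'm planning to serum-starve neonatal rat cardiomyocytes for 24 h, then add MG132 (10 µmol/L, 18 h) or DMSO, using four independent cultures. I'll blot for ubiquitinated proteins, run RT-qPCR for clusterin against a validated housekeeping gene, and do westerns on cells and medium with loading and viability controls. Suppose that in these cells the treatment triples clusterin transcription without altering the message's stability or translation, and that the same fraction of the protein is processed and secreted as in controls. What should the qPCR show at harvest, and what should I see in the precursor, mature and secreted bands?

I'll follow clusterin from the gene outward. With transcription tripled and decay unchanged, the message climbs toward three times control at a pace set by its half-life. As rough illustrations, a 6 h half-life gives about 2.75-fold at 18 h, and a 12 h half-life gives about 2.3-fold. Unchanged translation passes that rise to the precursor, which is glycosylated in the ER, cleaved into its two chains and secreted. Since the same fraction takes that route, I expect no selective pile-up along it.

Could MG132-induced autophagy be behind the rise, or consume the protein? Prolonged proteasome inhibition can induce autophagy, but to change my prediction it would have to divert a substantial share of clusterin, which the unchanged processing and secretion fraction excludes. It might bear on why transcription rose, but the tripling is given, so the expected readouts stay the same.

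At the last step, I notice that the medium collects everything secreted over time, including the early hours when the message had barely risen. With the half-lives above, fresh medium at dosing would give roughly a twofold increase. Leaving the starvation medium on would add 24 h of baseline secretion to both groups and shrink that to roughly 1.3- to 1.5-fold. This affects the size of the increase without reversing it, and changing the medium at dosing removes the carryover.

At harvest, then, I expect qPCR to show clusterin mRNA approaching threefold over DMSO, plausibly two- to threefold. On reducing westerns, the precursor at about 60 kDa and the mature chains at about 35–40 kDa should both be stronger, broadly tracking the message, with the mature form perhaps lagging slightly. The secreted band should also be stronger, roughly twofold per viable cell with fresh medium at dosing. The ubiquitin smear should intensify, confirming that MG132 worked.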